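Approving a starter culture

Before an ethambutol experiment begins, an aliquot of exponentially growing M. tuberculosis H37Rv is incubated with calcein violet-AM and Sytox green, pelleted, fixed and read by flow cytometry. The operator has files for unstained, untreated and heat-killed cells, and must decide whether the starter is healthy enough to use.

Expect about 90–95% calcein-only and 0–5% Sytox-only, with no deduction for loading or fixation, since neither causes much loss.

1. Set the calcein cutoff on unstained cells to exclude autofluorescence.
2. Draw the Sytox boundary around the stained, untreated live cluster, because unstained quadrants can mistake its background for damage.
3. If only 60–70% qualify, recheck that boundary and the starter's age, because old cultures turn double-positive.
4. Confirm the range with fresh cultures in our medium, as it derives from one strain in one laboratory.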